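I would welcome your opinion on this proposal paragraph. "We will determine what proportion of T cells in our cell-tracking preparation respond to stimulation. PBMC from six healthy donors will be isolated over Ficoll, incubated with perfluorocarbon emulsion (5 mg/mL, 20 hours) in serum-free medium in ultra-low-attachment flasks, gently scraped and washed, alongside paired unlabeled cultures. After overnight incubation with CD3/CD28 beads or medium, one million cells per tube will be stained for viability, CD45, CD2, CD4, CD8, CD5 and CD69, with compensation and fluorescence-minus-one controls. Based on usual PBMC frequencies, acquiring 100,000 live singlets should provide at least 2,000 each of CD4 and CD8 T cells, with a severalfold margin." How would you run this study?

The missing CD3 stain catches my eye first, but stimulation with CD3/CD28 beads lowers surface CD3 and can interfere with its detection, so a CD3 gate could lose the strongest responders. CD2 and CD5 together are a sensible substitute. NK cells, which can express CD8 and CD69, are mostly CD5-negative, while CD5-positive B cells generally lack CD2. The same gate should exclude CD4-dim monocytes.

Next I wonder whether usual PBMC frequencies will survive two days of handling. Serum-free culture and scraping may cost some cells, but T cells adhere poorly, and any loss of sticky monocytes would enrich them. As rough estimates, 100,000 live PBMC contain 25,000 to 50,000 CD4 and 10,000 to 25,000 CD8 T cells. Even halving those figures clears the target comfortably.

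Could the emulsion distort the response? Monocytes will probably take up much more than lymphocytes, but the beads supply both activation signals directly, and the paired unlabeled and medium-only cultures should expose any effect of labeling. The panel cannot show which T cells contain perfluorocarbon, but the question concerns the whole preparation. CD69 also suits an overnight stimulation, with response understood as early activation.

That leaves the beads themselves. After one night, responding T cells can still be attached to beads and to each other. A magnet would remove those cells, and scatter or singlet gates would exclude many remaining conjugates. Because this loss favors responders, the CD69-positive proportion could read low even with ample events.

I would run the study as proposed, with one handling precaution: pipette the cultures thoroughly to release bound cells before bead removal and staining, checking under a microscope that few remain in the bead fraction. I am fairly confident that the panel, controls and acquisition target need no changes.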